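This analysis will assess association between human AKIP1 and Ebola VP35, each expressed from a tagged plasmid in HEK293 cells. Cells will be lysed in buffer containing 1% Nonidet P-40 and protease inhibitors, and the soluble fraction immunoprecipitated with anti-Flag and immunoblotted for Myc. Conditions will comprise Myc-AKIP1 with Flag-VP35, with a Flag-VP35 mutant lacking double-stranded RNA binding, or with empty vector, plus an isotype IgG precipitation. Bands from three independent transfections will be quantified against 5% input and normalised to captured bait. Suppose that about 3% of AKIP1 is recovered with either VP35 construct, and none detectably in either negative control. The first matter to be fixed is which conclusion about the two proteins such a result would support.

A recovery of 3% gives a band about six-tenths as strong as the 5% input lane, so it should be readily measurable. The clean empty-vector and IgG samples argue against AKIP1 sticking to the beads or antibody.

The main alternative is an RNA tether. A million cells contain roughly 10 to 30 μg of RNA, which survives mild lysis in quantity and probably outweighs the bait. However, only a small portion is the duplex RNA that VP35 prefers, and bridging would depend on VP35 gripping it. A mutant lacking that activity should then recover much less AKIP1, whereas it recovers the same amount per captured bait. To preserve the tether explanation, the mutant would need residual binding that remained saturated through dilution and washing, or a separate RNA contact that accounted for nearly all the recovery. Neither is likely, although nuclease treatment would test this directly.

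Saturation of the beads could limit total recovery, but normalising to captured bait allows for that. It would not make a nonbinding mutant retrieve AKIP1. Overexpression matters more to the scope of the claim, since cellular concentrations could reach roughly micromolar levels, and hours in lysate allow complexes both to form and to dissociate. The 3% is therefore neither an affinity nor the fraction bound in living cells.

The result would support a specific association between AKIP1 and VP35 in lysates of co-expressing HEK293 cells that does not require VP35's double-stranded RNA binding and is most likely protein-mediated. It would not distinguish direct contact from bridging by another cellular protein, or establish association at endogenous AKIP1 levels.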